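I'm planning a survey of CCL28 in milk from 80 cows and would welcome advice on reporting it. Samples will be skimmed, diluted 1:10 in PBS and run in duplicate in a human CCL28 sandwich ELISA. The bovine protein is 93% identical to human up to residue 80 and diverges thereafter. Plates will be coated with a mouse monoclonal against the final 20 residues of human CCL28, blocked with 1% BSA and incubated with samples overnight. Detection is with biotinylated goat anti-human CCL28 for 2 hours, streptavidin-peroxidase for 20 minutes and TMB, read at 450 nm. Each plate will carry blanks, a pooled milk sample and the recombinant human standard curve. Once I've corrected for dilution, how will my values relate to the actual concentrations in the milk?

Let's draw the protein and mark where each antibody binds. The 93% identity covers residues 1 to 80, so our goat polyclonal should recognise bovine CCL28 reasonably well. Our capture monoclonal, however, binds the final 20 residues, squarely within the divergent region.

How much divergence would matter? A monoclonal recognises one small epitope, and changing one or two contact residues can abolish binding. A conserved patch could survive, but we have no reason to count on it. Overnight incubation won't rescue weak affinity, because loosely captured protein leaves during washing and the two-hour detection step.

Our controls would hide this. The human standard will give a good curve, and the pooled milk can be reproducibly near blank. Even a human CCL28 spike could recover perfectly.

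So we should expect values far below the true concentrations, quite possibly undetectable, and multiplying by ten won't correct them. We couldn't interpret low readings as low CCL28 or safely rank the cows. Before running the survey, we should test recombinant bovine CCL28 in buffer and diluted milk. Most likely we'll need a capture antibody against the conserved region or the bovine protein, with a bovine standard curve and checks of recovery and dilution linearity.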